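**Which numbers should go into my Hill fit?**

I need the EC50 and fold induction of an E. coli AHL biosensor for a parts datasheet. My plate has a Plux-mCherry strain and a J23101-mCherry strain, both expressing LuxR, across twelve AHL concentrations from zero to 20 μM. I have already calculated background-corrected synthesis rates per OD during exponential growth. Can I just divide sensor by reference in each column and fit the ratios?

**Best answer:** Divide every sensor rate by the J23101 rate at zero AHL, then fit. LuxR and AHL together can repress J23101, modestly at 10 nM to 1 μM and perhaps four- to fivefold at your top dose. Column-by-column division would then exaggerate fold induction and could push the apparent EC50 upward.

Those sizes rest on little evidence, so don't apply them as corrections. Plot your reference rates against dose to see your own decline, and state on the datasheet that the denominator had LuxR but no AHL.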